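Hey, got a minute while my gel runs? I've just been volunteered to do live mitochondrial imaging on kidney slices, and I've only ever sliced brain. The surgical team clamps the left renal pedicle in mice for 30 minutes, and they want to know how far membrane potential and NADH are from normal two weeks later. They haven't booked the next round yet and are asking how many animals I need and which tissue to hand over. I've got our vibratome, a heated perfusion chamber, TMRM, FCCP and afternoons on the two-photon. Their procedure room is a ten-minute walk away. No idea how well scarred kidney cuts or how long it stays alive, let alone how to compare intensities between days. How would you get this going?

I'd start with two or three healthy mice to learn the slicing, then pilot two injured ones. Ask now for time matched shams, because the right kidney compensates and can't stand in for normal. Provisionally book six injured and six sham mice, refining that from the pilot, and stagger surgeries so you image one of each per afternoon at day 14. Request both kidneys, with injured left against sham left as the main comparison.

Collect them yourself, decapsulate and halve them immediately, and carry them in ice cold, carbogenated buffer. Bicarbonate Krebs works, but add about 2 mM each of lactate, alanine and butyrate, since proximal tubules use little glucose. Glue the cut face down and cut at 200 to 250 µm with a slow advance. Scarred kidney is smaller and tougher, so use agarose support and a fresh blade. Aim to finish within four hours, checking that window in your pilot.

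Load 50 to 100 nM TMRM for 30 to 45 minutes and keep it in the perfusate at 37°C. If FCCP briefly brightens the cells, you're quenching and need less dye. Excite NADH near 720 nm and TMRM near 850 nm, at a fixed depth around 30 to 50 µm to avoid the cut surface.

For comparisons between days, fix power at the objective and detector gain, image a dye standard, and calibrate within slices. FCCP at 5 to 10 µM gives the TMRM background and minimum NADH, and adding rotenone at about 5 µM afterwards gives an approximate NADH maximum. Express resting NADH within that range and TMRM relative to the same day's sham. Average by mouse.

Sample cortex and outer stripe separately, choosing fields systematically so you don't favor bright survivors. Collagen second harmonic signal will show you the scar without staining. If injured slices won't survive, intravital imaging is the fallback, though it only reaches superficial cortex.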